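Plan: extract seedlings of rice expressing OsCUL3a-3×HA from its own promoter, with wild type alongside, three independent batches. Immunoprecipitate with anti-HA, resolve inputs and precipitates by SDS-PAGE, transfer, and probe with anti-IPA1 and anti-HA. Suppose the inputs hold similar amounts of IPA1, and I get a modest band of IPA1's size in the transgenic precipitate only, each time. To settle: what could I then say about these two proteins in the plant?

If I follow an IPA1 molecule through this, it starts mostly in the nucleus, where OsCUL3a expressed from its own promoter should be at roughly normal abundance. Within seconds of extraction, its compartment is gone and it is diluted among proteins from other cells. Could it meet OsCUL3a only then? It could, but a new complex would have to form at much lower concentrations and survive washing. Cullin 3 proteins normally have access to the nucleus, so I have no particular reason to think these two were kept apart in life.

Next, IPA1 spends an hour or more beside antibody and beads, and it might stick to either. But it meets the same surfaces in the wild-type extract, at similar abundance, and is not recovered. That control also argues against my band being antibody heavy chain, which runs nearby. The one surface missing from wild type is the tag itself. To explain the result, a short 3×HA peptide, largely occupied by antibody, would have to hold IPA1 through every wash in three batches. I consider that unlikely, although an unrelated HA-tagged protein would test it.

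During those waits and washes, IPA1 may also dissociate or be degraded, particularly if it is a substrate of the ligase. Cold buffer and inhibitors slow those losses, which would weaken a real signal without creating one specific to the transgenic line. A modest band is therefore unsurprising.

I could say that IPA1 reproducibly co-immunoprecipitates with OsCUL3a, which is good evidence that the two associate in a complex in rice seedlings. I could not say that they touch directly, since cullin 3 usually recruits partners through a BTB adaptor. Nor would this show that OsCUL3a ubiquitinates or destabilises IPA1, which would need ubiquitination and turnover measurements with and without OsCUL3a.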